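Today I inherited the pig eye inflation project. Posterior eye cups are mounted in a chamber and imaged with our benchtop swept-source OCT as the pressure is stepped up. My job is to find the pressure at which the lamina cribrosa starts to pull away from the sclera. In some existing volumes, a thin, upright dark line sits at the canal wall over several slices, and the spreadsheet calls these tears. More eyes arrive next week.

Before I fit a threshold, I need to know whether dark means torn. The line lies beside birefringent scleral collagen, which changes the light's polarization. A conventional receiver misses whatever no longer matches its reference beam, so attached tissue could look absent. That would repeat across slices and en face, and more averaging would not help.

First I will check whether our receiver records two orthogonal polarization channels. The swept source tells me nothing about that. If the saved images are already polarization-independent, this worry goes away. If we have only one channel, I need to borrow a polarization-diversity system and collect dense volumes at each pressure.

I will balance the reference powers and save both complex signals. From them I will compute |E1 + E2|² to imitate ordinary OCT and |E1|² + |E2|² to remove the polarization dependence.

Should shadows obscure the insertion, I will convert both using μ = ln(1 + I/S)/(2Δ), with I the pixel's linear intensity, S the total intensity below it, and Δ the axial pixel spacing. That attenuation map cannot itself cure a birefringence band.

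The viewing order matters. I must see the line in the ordinary-style image first, or I might declare it gone merely because I picked the wrong slice. Then comes the deciding comparison with the same slice in the summed-intensity image. If the line fills in, it is no tear. If it stays and nothing shadows it, I have support for a separation. I will check each call on the en face pair.

Any old single-channel entries become "suspected tear, birefringence artifact not excluded," with the device noted and central holes listed separately. I will see how far the threshold moves when some are counted as intact. I have no trustworthy artifact rate for pig tissue, so my own paired images will have to guide me.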